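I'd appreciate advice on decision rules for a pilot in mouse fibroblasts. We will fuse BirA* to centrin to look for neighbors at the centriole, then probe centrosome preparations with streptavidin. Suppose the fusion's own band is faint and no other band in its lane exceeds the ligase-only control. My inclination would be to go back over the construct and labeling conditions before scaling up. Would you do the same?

Yes, I would. A faint fusion deserves your confidence when it localizes correctly and labels surrounding proteins, as γ-tubulin carrying BirA* does in isolated Dictyostelium centrosomes. Rejecting that sort of bait for its weak band wastes a working tool.

In your scenario, however, nothing else rises above background, so there is no evidence of successful labeling to overlook. Troubleshoot in the ordinary way. Confirm expression with an antibody, test that the ligase is active, and check the biotin supply. Correct any fault you find, and repeat the pilot before scaling up.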